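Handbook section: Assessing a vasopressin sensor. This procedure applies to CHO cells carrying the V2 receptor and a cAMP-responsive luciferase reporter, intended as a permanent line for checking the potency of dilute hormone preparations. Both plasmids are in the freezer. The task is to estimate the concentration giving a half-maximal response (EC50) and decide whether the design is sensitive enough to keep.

1. Integrate the receptor and select a pool. In HEK-293T angiotensin II sensors, transient co-transfection gives an EC50 over a hundredfold higher than integrating the receptor AT1R alone.
2. Run full dose-response curves on the pool and co-transfected cells together, matching transient reporter, total DNA, medium and timing. That gap isn't established for V2 in CHO cells, so check whether the EC50s differ beyond run-to-run variation.
3. Don't count on plasmid titration, because stronger induction need not mean a lower EC50.
4. Decide on amplification or rejection from the pool's curve, since the final line will be stable.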